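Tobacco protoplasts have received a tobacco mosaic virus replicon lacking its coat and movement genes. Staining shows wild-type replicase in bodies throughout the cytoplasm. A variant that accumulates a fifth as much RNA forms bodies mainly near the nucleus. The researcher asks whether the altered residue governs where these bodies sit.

Replication supplies the stained protein, so the pattern reflects both the mutation and the replication level. Isolating the first requires matching the second. Therefore, image wild type and the variant beside two functionally unrelated mutants with equally reduced replication and protein at imaging time. If only your variant shifts, low replication alone cannot explain it. If the controls shift too, specificity remains unproven.

Nonreplicating plasmid expression changes the context, so verify either outcome during replication. Support comes from hepatitis C and is mixed, so check that your protoplast result repeats independently.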